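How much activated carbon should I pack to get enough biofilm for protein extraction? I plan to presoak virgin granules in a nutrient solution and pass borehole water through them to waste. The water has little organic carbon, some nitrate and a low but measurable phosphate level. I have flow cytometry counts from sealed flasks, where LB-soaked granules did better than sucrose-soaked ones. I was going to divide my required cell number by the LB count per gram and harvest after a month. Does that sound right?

Counts from sealed flasks reflect a fixed mineral stock, while a column draws on every litre passing through it. Size your bed so that concentration × flow × days ÷ dry grams approaches 1.2 mg nitrogen and 0.26 mg phosphorus by day eight. That should support 24 mg sucrose per gram, which stays on the granules and can give several times LB's biofilm. Harvest around day eight, since biomass falls afterwards. Yields depend on the water, so divide your required cell number by the count per gram from a small flowing sucrose pilot.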